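Selection plates containing the oxidant diamide are meant to pick out tolerant bacterial mutants. A dose that merely delays a broth culture can leave plates empty, probably because a crowd of cells consumes the chemical while isolated cells cannot.

Allergen assays estimate egg in baked food. For unknown reasons, they can recover a smaller share at trace levels, so a correction from a concentrated reference understates the content. Each method goes wrong by treating a local calibration as universal.

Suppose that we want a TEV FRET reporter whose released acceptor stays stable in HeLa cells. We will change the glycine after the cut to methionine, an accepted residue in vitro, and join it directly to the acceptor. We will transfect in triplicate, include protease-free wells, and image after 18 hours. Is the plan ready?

Look for where the evidence was gathered and where it will be used.

| Case | Calibrated on | Applied to | Overestimated |
|---|---|---|---|
| Diamide | Broth | Agar | Growth |
| Allergen | High levels | Traces | Recovery |
| TEV | In vitro substrates | A fusion in cells | Cleavage |

The plan is not ready, because persistent FRET would probably be blamed on the protease. The cases share no mechanism, so the remedy has to come from knowledge of TEV.

Next to a folded domain, even the glycine site can remain mostly uncut overnight, probably because it is hard to reach. Methionine slows cutting further, very roughly tenfold, leaving almost no released acceptor to stabilise.

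Keep glycine and add about ten charged spacer residues between the site and the acceptor. This gives nearly complete cleavage while preserving the fragment. Titrate the protease plasmid, and accept the design when a modest dose gives near-zero FRET, little scatter between cells, and a calibrated donor-to-acceptor ratio near one.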